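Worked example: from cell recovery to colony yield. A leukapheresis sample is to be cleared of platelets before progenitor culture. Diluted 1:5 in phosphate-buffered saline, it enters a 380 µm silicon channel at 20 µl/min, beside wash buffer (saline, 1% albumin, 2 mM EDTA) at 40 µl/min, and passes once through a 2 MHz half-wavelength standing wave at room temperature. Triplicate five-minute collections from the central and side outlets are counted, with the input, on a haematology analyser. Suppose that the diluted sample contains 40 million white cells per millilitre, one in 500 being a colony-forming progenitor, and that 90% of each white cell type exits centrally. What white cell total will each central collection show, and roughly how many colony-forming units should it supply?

I start with what enters the channel. Five minutes at 20 µl/min delivers 100 µl of sample. The stated 40 million white cells per millilitre already refers to the diluted material, so that is 4 million cells, including 8,000 progenitors. The wash buffer adds 200 µl but no cells. With 90% of each type leaving centrally, 3.6 million white cells reach the central tube, and the remaining 400,000 go to the sides or stay in the system. Because recovery is the same for every type, the progenitor frequency remains one in 500.

Next I ask whether those cells can still grow, since a haematology analyser would count many injured cells as recovered. A channel of this width and a few centimetres long holds roughly a couple of microlitres, so at 60 µl/min each cell is exposed for only seconds. Cavitation is unlikely at 2 MHz with ordinary focusing amplitudes, and the cells gather at the pressure node. Silicon conducts heat away well, and I estimate wall shear at roughly a pascal, comparable to that in blood vessels. Injury would have to disable tens of percent of the progenitors to alter a rough colony estimate, and these conditions give me no reason to expect that.

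Finally, I follow the cells into culture, where EDTA carried over from the wash could bind calcium and magnesium. However, a dish needs only a few tens of thousands of these cells, meaning a microlitre or two of the collection in about a millilitre of medium. That leaves micromolar EDTA against millimolar calcium, which is negligible.

I expect each central collection to contain about 3.6 million white cells, calculated as the analyser concentration multiplied by the collected volume, and to supply roughly 7,200 colony-forming units. Plating 25,000 cells should therefore give about 50 colonies.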